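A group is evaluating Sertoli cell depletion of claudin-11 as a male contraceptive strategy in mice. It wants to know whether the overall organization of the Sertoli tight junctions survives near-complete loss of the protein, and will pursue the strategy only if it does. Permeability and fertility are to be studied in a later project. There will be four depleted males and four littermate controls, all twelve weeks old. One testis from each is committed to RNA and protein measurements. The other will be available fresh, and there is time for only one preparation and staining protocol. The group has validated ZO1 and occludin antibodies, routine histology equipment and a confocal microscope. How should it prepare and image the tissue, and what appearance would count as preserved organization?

Sertoli tight junctions form belts around neighbouring cells, joined into a network just inside the tubule wall. A cross section cuts that network into dots and short arcs, so intact and fragmented belts can look alike. The group needs to see it face on, and fresh tubules allow that because the junctions lie within confocal reach of the surface.

Getting them there could alter the pattern, though. Collagenase frees tubules but also digests their supporting matrix, so gentle teasing with forceps is safer. Methanol fixes but also shrinks tissue. Formaldehyde can mask epitopes, although brief fixation should limit that, and detergent is unlikely to strip junctional proteins once they are crosslinked. A coverslip can crush tubules, which a spacer prevents.

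The antibodies need some thought too. ZO1 also associates with adherens and gap junctions, so it could outline cells that have lost their tight junctions, making occludin alongside it essential. Both may label blood vessels, but those lie outside the tubules and are easily recognised.

Depletion might also remove germ cells and narrow the tubules, giving smaller or more crumpled outlines without breaking them. Normal stage differences change the pattern as well, but sampling widely should cover those. Continuity therefore matters more than brightness or mesh size.

I would prepare whole mounts of hand-teased tubules, briefly fixed in paraformaldehyde, permeabilised, stained for both proteins and mounted with spacers. Collect confocal stacks through the near wall of about ten tubules per mouse and score them blind, treating each mouse as one replicate. Inspect individual planes, since projections can hide gaps. Preserved organization means ZO1 and occludin coinciding in a continuous basal honeycomb like that of the controls, without widespread breaks or dispersal into the cytoplasm. I am fairly confident this will distinguish survival from gross disruption, though even a normal-looking network could leak.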